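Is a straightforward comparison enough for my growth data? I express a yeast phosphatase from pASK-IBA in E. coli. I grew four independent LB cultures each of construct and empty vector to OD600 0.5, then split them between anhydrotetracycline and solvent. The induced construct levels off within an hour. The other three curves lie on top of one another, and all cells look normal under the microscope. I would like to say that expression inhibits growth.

Go ahead with the comparison and report the inhibition. For each culture, calculate log2(final OD / OD at induction) over one common interval, subtract the solvent value from the induced value, and compare those differences between construct and vector.

The backbone becomes a concern when anhydrotetracycline goes in around inoculation, which can slow even empty-vector cells and exaggerate or disguise a protein's effect. You added it at 0.5, and your vector grows identically with and without it. Your reference is sound, so nothing needs repeating.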